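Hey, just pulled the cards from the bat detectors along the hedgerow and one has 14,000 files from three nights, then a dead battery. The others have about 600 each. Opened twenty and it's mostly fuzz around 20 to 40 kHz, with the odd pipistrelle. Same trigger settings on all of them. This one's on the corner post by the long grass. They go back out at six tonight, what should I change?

That's most likely bush-crickets in the long grass. Move the detector 10 to 20 m along the hedge, away from the grass, and get the microphone about 3 m up, clear of leaves. Fit fresh batteries and an empty card, and note the move. Keep the trigger settings matched, since filtering out 20 to 40 kHz would lose bats too.

Before six, play a few files slowed tenfold. Rhythmic chirps mean crickets, while irregular rustling means vegetation. If it still records steady fuzz in a quiet room, suspect a damp or faulty microphone and swap it.

If you can, check the new spot at dusk with a handheld detector. Keep the files for the pipistrelles, but count survey effort only up to when the battery died.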